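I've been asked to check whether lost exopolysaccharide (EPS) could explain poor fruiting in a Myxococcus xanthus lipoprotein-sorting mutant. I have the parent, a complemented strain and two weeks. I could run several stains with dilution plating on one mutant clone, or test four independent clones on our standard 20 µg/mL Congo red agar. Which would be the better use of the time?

Four clones sounds rigorous, but all would be living in the same test reagent. If the means of detection disturbs the cells, repetition just reproduces the disturbance. I'm reminded of pipette recordings in brain slices, which can look clean yet miss many connections, possibly because solution leaking from the pipettes suppresses transmission.

My equivalent of that leak is the dye beneath the spots. A sorting defect could weaken the envelope, and Congo red at this everyday dose can inhibit such mutants even when EPS is normal. I could get four pale spots and blame the fruiting defect on the wrong thing. The complemented strain wouldn't warn me, since it would regain resistance too.

I don't know that my mutant is sensitive, and only the first option will tell me. I'll measure plating efficiency with and without Congo red in triplicate. I'll also pour separate 0.5% agar plates with 50 µg/mL calcofluor white and 20 µg/mL trypan blue, include an EPS-deficient control, and check for comparable growth before reading either stain.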